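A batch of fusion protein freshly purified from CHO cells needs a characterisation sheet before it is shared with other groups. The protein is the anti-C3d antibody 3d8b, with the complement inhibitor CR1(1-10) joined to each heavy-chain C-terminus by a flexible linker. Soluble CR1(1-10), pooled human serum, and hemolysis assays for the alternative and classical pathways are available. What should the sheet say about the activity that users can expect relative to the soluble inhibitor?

Two units do not simply mean double potency. In human serum, such fusions are roughly 6 to 12 times as potent per mole as soluble CR1(1-10) in alternative-pathway assays. They inhibit the classical pathway potently, but without that large gain.

Titrate batch and monomer together in both pathways, using moles of intact protein and matching serum conditions within each assay. Divide the monomer's half-maximal inhibitory concentration by the fusion's, and compare the two ratios. The range above is no release criterion. If the ratios differ, first try listing a separate expected potency for each pathway, taken from its own ratio.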